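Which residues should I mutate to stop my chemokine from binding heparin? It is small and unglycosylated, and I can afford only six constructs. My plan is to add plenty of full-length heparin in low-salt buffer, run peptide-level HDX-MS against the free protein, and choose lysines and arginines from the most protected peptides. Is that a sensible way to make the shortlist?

You could end up mutating the wrong residues. Under these conditions, even equimolar heparin can make everything look protected and wipe out informative peptides. Start with five proteins per chain and label for 30 seconds.

Not every lab sees this, so compare replicates at 5:1, 2:1 and 1:1 protein:heparin against free chemokine. If 1:1 keeps its coverage and shows a distinct patch, choose residues there. If it gives blanket protection or loses peptides, work from 5:1 and order your six constructs once you have a localized footprint.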